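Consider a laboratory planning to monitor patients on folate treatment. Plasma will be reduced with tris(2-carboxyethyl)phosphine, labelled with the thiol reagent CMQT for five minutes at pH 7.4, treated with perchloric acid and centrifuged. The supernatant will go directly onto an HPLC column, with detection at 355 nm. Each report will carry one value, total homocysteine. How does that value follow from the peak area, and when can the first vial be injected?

A CMQT peak measures the amount of labelled derivative present at injection. We can therefore write its area as A = k × C × f, where k is the response factor, C is the concentration and f is the fraction of the final signal that has developed.

Dividing a sample's area by a calibrator's cancels k. The result equals their concentration ratio only if f is the same in both. Injection time thus matters whenever f is still rising.

That is the case for HPPTCA, the adduct of cysteine and pyridoxal phosphate. In human plasma, its peak grows for about five hours at room temperature after the acid goes in, then remains level for at least 48 hours. Measuring it requires holding samples and calibrators for those five hours with label and acid.

This laboratory, however, reports only homocysteine, which is labelled before acidification. Its f is already effectively 1, so C = A/k, with k taken from the calibration slope. Waiting would add nothing. Inject the first vial as soon as the protein is removed.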